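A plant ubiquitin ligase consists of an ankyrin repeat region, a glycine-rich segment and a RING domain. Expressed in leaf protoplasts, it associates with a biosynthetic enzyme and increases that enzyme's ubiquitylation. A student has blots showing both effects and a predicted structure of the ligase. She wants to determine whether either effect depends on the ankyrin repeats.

Each band reflects everything a construct changes. Mutating the repeats can remove their function but also introduce interference from a damaged fold. Keeping only the RING removes both repeats and linker. Either loss of signal therefore has two explanations.

To eliminate those extra changes, delete all the repeats at their predicted boundaries and retain the glycine-rich segment. Compare binding and ubiquitylation with wild type, empty vector and an inactive RING. Preserved signals at matched expression establish dispensability in this assay. Lost signals call for other boundaries and folding checks, because cutting can also cause damage.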